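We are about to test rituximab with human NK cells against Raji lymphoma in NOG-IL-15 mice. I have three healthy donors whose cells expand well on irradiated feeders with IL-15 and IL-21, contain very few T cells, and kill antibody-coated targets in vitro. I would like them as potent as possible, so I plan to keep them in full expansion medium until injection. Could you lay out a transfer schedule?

The most important change is to take the cytokines away for the final two to four days. Fully activated cells can trigger weight loss 24–48 hours after transfer, along with human IFN-γ release. Irradiation worsens this, and with some donors it is drastic. Your low T-cell content guards against later graft-versus-host disease but will not prevent this reaction, and neither will a last-minute wash.

Counting injection as day 0, proceed as follows.

1. On day −14, start a first expansion, growing extra to cover losses. Thawed, re-expanded cells grow and engraft less well.
2. On day −4, give the mice 0.9 Gy. This strain copes badly with 1.5 Gy.
3. On day −2, stain a sample, wash the remainder, and reseed at about one million per mL in RPMI with 10% serum. Leave cytokines out of this medium and every later feed.
4. On day 0, stain again. You want lower CD69 with unchanged viability, CD16, NKp46 and NKG2D.
5. Weigh the mice, wash the cells, and give ten million in one intravenous dose. Continue weighing daily under your approved humane endpoints.

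Run this first as a pilot for each donor in irradiated animals. Proceed if weight holds, plasma human IFN-γ is low or absent, and human CD45⁺CD56⁺ cells remain at about three weeks. If activation or weight loss continues, rest for four days or switch donors. Host IL-15 maintains the rested cells, and antibody-dependent killing seems preserved, but the evidence comes from one laboratory and the ideal duration is unknown.

For the main experiment, use untreated, NK-only, rituximab-only and combination arms, because NK cells alone may control the tumor. Mouse myeloid cells also engage rituximab, so use Fcγ receptor knockout IL-15 hosts if you must credit the benefit to human NK cells.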